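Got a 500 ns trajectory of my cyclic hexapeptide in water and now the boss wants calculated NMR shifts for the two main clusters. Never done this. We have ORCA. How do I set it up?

I'd calculate DFT shieldings on snapshots from each cluster and average them, since a single representative structure is too noisy. Start with 30 to 50 well-separated frames per cluster. Make the peptide whole, centre it, and keep complete waters within about 3.5 Å to capture hydrogen bonding.

Force-field bond lengths bias shieldings, so relax each frame with the backbone dihedrals and water oxygens constrained. GFN2-xTB with ALPB water is cheap, while r2SCAN-3c gives better geometries if you can afford it.

In ORCA 5 or 6, use the keyword line "! PBE0 pcSseg-1 AutoAux RIJCOSX CPCM(Water) TightSCF NMR", followed on a new line by "* xyzfile 0 1 frame.xyz", adjusting the charge as needed. Eight cores with 3 to 4 GB each is a reasonable start. Time one frame before submitting the rest. Move to pcSseg-2 for better accuracy, or keep only hydrogen-bonded waters if it's too slow.

If you can only afford a handful of frames, delete the waters after relaxation and use CPCM alone. Absolute amide proton shifts suffer, but you avoid the scatter from frozen water arrangements, which can hide differences between clusters. This may not hold for every peptide, so run five frames per cluster both ways and compare the separation relative to the scatter.

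ORCA prints isotropic shieldings, so obtain shifts by subtracting each from the shielding of a reference calculated at the same level, usually TMS. Aqueous experiments generally use DSS, which offsets carbon shifts by roughly 2 to 3 ppm. If you have assignments, regressing shielding against experimental shift removes this and much of the systematic error. Fit protons and carbons separately, using the same line for both clusters.

Average over frames and equivalent atoms, such as methyl protons, and report standard errors. Check every nucleus for cluster differences, but against experiment concentrate on alpha protons and alpha and beta carbons, because amide protons are very sensitive to water placement. Errors of 0.2 to 0.3 ppm for protons and about 2 ppm for carbons are normal, though these partly cancel between clusters. Add frames if the differences are under about twice their standard error.

Before running the batch, check whether the clusters differ by a cis/trans amide flip. That usually gives separate sets of peaks, and 500 ns won't establish their populations. If they exchange quickly, compare experiment with the population-weighted average.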